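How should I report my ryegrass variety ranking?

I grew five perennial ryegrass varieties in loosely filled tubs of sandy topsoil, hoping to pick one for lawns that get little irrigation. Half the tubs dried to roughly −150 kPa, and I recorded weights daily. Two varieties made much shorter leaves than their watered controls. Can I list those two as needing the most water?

Not yet, because your dry tubs probably also became harder. Even loose loamy sand can reach about 1 MPa of penetration resistance by −200 kPa, and 0.75 MPa is enough to curb leaves and tillers in amply watered wheat. You may have ranked tolerance of root impedance. The evidence is indirect and comes from wheat, so check it in ryegrass.

Start by pushing a 2 mm, 30° cone penetrometer into wet and dry tubs. Relate the readings to water content so that your weights show when hardening began. Wash out some roots too, since thicker roots in dry tubs, at equal nitrate, suggest impedance.

If the soil has hardened, raise the varieties in sand columns standing in nutrient solution, with the water table 30 cm below the top. Load a 14 cm disc with about 17 kg, and give controls foam dummies. Compare stressed-to-control leaf length ratios between columns and tubs. If the same two varieties suffer similarly, impedance is the likely cause.

Meanwhile, list them as sensitive to moderate soil drying, with sensitivity to water shortage unproven.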